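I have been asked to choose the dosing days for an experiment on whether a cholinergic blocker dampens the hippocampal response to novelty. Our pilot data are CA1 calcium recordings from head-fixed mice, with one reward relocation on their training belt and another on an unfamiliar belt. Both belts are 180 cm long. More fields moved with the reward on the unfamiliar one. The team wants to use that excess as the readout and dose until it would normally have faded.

A quick schedule would assume that the excess reflects novelty and will fade. But the unfamiliar belt also came second, and CA1 can remain mostly goal-referenced in a second environment even after equal training. We could end up testing the drug against an effect of task history.

That possibility rests on little evidence, all from tactile belts. In virtual reality, goal referencing may grow only modestly while spatial coding persists, and nobody knows why labs differ. I therefore need an undrugged run on our rig.

1. I will train with a fixed reward, counterbalance belt order, and measure the baseline before any mouse meets its second belt. Going back later might not restore it.
2. I will test the second belt at first exposure and again once its lap count matches the first belt's. This later test decides the project.
3. Controls will be retested on the first belt to reveal effects of time and repeated moves. If we have enough mice, separate cohorts will make every test a first move.
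4. Each test will have about 100 laps before and 100 after a half-belt reward move.
5. For cells with reliable fields in both blocks, I will convert the peak change Δ to d = min(|Δ|, L − |Δ|), where L is belt length. Cells are space-referenced if d ≤ w, goal-referenced if d ≥ L/2 − w, and otherwise intermediate. The width w is where fixed-reward shifts fall to chance, about 15 cm here.
6. I will report all three fractions per mouse, remembering that random remapping puts 2w/L in each referenced class. I will also inspect field locations and correlate population vectors across blocks in belt and reward coordinates.

If the excess recedes toward baseline, I can plan dosing around it. If it lasts while controls stay steady, history is the better explanation, and we need another novelty readout.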